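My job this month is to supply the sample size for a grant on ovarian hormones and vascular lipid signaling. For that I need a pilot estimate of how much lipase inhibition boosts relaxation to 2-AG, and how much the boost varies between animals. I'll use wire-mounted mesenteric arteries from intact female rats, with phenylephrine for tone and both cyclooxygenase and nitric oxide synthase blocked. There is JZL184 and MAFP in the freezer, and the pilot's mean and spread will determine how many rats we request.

Most people would reach for 10 µM inhibitor, as in cell experiments, to get the largest possible effect. Here that could spoil both numbers I need. More than 30 nM MAFP or 300 nM JZL184 may relax these vessels without any 2-AG. Such a loss would exaggerate my mean, and percentages calculated from a weakened contraction would be noisy. I'd be sizing the grant around an artifact.

I'll take MAFP at 30 nM, since that is already enough to boost the response. How much direct relaxation occurs, and exactly where it starts, is still open, so my first few pairs of contracted segments get only MAFP or matched solvent. I'll track them for the incubation plus one curve's worth of time. Extra sag with MAFP means dropping the concentration and trying again.

Once the pairs hold alike, I'll pretreat for 40 minutes and step 2-AG from 1 nM to 10 µM. For each rat I'll subtract the vehicle curve's area from the MAFP curve's area, then feed the mean and standard deviation of those differences into the power calculation.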